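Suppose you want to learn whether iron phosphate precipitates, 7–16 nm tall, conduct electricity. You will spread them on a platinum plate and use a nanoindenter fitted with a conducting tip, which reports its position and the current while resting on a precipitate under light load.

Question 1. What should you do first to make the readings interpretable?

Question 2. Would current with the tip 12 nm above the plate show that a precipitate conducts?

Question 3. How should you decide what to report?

Answer 1. Measure a known insulator as tall as the precipitates, such as alumina particles, with the same tip, load and plate. Bracket those sweeps with contacts on clean platinum to show that the tip works. This reveals whether your apparatus gives current where the particle cannot be carrying it.

Answer 2. It would not show that by itself. Tunnelling dies away within a couple of nanometres, yet some conductive AFM setups fail to distinguish insulators from conductors below approximately 20 nm. If leakage from tip to substrate is responsible, an indenter could suffer in the same way. AFM findings vary from lab to lab, with much smaller limits in some, so the indenter needs its own check.

Answer 3. Collect sweeps on alumina and gold particles across and beyond 7–16 nm, always recording the height of the loaded tip above the plate. Plot low-bias slope against height, alongside the precipitates. Classify those precipitates that lie where alumina is at the noise floor and gold is strongly conducting, and list the rest as undetermined.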